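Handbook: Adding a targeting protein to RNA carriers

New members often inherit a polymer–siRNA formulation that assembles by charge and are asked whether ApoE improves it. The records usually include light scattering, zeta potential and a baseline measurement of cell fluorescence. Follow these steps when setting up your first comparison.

1. Do not borrow the polysorbate 80 precoat from solid nanoparticles, because it can erase polyplex uptake.
2. Put ApoE straight onto assembled complexes for an hour at room temperature. Begin at 12.5 µg/mL and titrate, since the optimum is unknown.
3. Judge success by uptake and silencing relative to uncoated complexes. Inactive particles can have normal size and charge and carry extra ApoE.
4. Anticipate little benefit with PEI and more with hydrophobic polymers, which hold the protein better. Evidence is sparse, so verify this in your own cells.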